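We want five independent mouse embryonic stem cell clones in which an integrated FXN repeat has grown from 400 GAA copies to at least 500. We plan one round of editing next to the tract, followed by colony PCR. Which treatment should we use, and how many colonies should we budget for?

Each colony records how its founding cell repaired the targeted site. If a fraction p of founders lengthen the tract, N colonies supply Np candidates on average. The budget is therefore at least N = 5/p.

The lesion sets p. After D10A nicking, p is too small to detect at this tract, although the same enzyme expands C9orf72 repeats. No practical budget follows from that choice. After one adjacent double-strand break, p is a few percent, with gains of roughly 100–240 copies, while most colonies stay at 400. Hence we need wild-type Cas9, aimed 13 bp downstream.

Taking p = 0.025 for illustration gives N = 200. That only meets the target on average, so 400 colonies, with ten expected, is safer. Each copy adds three bases, so we seek PCR products about 300–720 bp above the parental band and verify them with long reads.

Yields are not consistent between labs, so p must be checked locally. We will cut, estimate p from an initial 96 to 300 colonies, and set the final budget from that estimate.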